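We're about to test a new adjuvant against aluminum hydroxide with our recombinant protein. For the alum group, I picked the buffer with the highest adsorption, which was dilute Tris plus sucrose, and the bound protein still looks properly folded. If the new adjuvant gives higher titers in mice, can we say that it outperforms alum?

That claim could overstate your advantage, because alum in low salt can adsorb well yet immunize poorly. Prepare it in 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, calculated after adding the gel. Recheck folding and adsorption, accepting 70–80% bound. Then choose your benchmark by antibody response, using fixed aluminum and three antigen doses spanning a hundredfold range. Evidence for the salt effect is limited to one antigen, so include your current buffer to test it. With room for only one alum arm, use the NaCl version.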